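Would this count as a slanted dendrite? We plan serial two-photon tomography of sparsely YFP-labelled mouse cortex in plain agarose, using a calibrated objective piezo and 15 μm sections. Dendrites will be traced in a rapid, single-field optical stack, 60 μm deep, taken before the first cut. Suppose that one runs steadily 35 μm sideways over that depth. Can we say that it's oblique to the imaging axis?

Best answer: A steady shift with depth can also arise when many small displacements pile up between images. Across a serially cut volume, planes can drift a few hundred microns and counterfeit a tilt, probably because the blade keeps pushing one way. Independent stitching can contribute too. That is corrected by embedding fluorescent spheres that span several sections and solving for plane offsets from their centres.

Those errors need cutting or stitching between the positions compared, and your trace involves neither. It lies in one field of an uncut block, with only the focus changing. So yes, you can read the slant as real. Trace the dendrite in the stack as acquired, and report arctan(35/60), or about 30° from the imaging axis.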